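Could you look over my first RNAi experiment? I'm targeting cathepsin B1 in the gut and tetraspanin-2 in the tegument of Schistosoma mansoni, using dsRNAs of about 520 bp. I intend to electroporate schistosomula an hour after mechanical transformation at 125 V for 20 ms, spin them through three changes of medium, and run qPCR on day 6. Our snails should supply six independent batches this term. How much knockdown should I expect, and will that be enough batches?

Most people would start as you have, trusting the pulse to load the worms and then cleaning them up. That will probably give you 0–15% knockdown of cathepsin B1 and around 50% of tetraspanin-2. Simply leaving the worms in dsRNA should give more than 75% for both, most likely because they begin ingesting it almost at once. Electroporation protocols that omit washing include this soak, so read their methods before adopting their numbers.

1. Leave out the pulse and the subsequent spins. Hold roughly 400 larvae in 1 ml with 30 µg of dsRNA until day 6. This is the change that counts. Raising the dose is unlikely to help, and you should stay at or below 90 µg/ml to avoid toxicity.
2. Culture in Basch Medium 169 plus 5% serum. RPMI can cost you most of the worms within a week.
3. Pilot both genes. For later targets outside these two tissues, allow for a lower 40–75%.
4. Check delivery locally, since support is limited and not every lab sees this pattern. If you are considering keeping the pulse, split a batch into soak only, pulse then soak, pulse then wash, and pulse before dsRNA. Give each an irrelevant-dsRNA partner. The third arm isolates the pulse. Retest for siRNA, older larvae, adults or new settings.
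5. Turn the pilot's fractional knockdown k into d = −log2(1 − k). Allow about 8(s/d)² + 2 batches for 80% power at two-sided 5% significance, with s the standard deviation of paired ΔCt differences. Assuming s is 0.5, your six comfortably cover the three or four needed for 75% knockdown. Detecting 15% would take close to forty.
6. Amplify outside the dsRNA stretch, because template that escapes DNase can disguise knockdown. Measure some untargeted transcripts and cathepsin activity too, as the worms may look unchanged.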